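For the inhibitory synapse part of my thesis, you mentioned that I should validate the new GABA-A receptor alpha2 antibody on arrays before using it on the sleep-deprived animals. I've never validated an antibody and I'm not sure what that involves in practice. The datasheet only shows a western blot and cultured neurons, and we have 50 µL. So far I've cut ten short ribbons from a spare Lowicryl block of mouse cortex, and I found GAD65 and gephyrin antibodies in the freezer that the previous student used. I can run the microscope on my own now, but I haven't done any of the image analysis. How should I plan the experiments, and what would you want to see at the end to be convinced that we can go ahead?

Test whether alpha2 labels inhibitory synapses, using your experiment's fixation and resin. First confirm on one ribbon that GAD65 and gephyrin give adjacent puncta, and check that host species allow triple staining.

Use three ribbons for alpha2 at 1:50, 1:150 and 1:500 with both markers, overnight at 4 °C (about 3 µL altogether). Use one omitting alpha2 and two repeating the best dilution, leaving three spare.

In Fiji, align the sections, threshold the puncta and count alpha2 overlap with gephyrin. Rotate alpha2 by 180 degrees to estimate chance. Choose a dilution that preserves labeled synapses per volume, accepting losses only for a much higher percentage overlapping. That percentage can hold steady even when an overdiluted stain misses most synapses.

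I'd be convinced by puncta that persist across consecutive sections, overlap gephyrin beside GAD65 several times above chance, and vanish without primary, with nuclei nearly blank. Not every inhibitory synapse will be positive. Proving subunit specificity takes knockout tissue, so look for published tests.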